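Does putting something in a compartment mean that its effects stay there? Consider a selection in which each gene occupies its own membrane vesicle and must encode a working enzyme to make a nucleotide for its own replication. Defective genes nearby are amplified anyway, probably on nucleotide that has slipped between vesicles.

Or grow neurons with their cell bodies in one chamber and their axons in another. Give only the cell bodies puromycin, which marks fresh protein, and marks can soon appear in the axons. Perhaps protein moves, or perhaps the drug does. In both systems, a boundary that looks convincing encourages us to name the wrong producer.

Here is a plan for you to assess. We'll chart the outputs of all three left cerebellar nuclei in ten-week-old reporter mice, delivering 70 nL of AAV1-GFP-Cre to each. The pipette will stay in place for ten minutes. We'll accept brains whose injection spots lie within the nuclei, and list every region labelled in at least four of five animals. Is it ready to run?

The edge of that spot is our vesicle wall, our chamber divider. Virus that passes it can produce signal elsewhere, and because a little Cre gives full reporter expression, the resulting targets will look as good as real ones. Our list will be too long. Requiring four animals won't help if the same anatomy guides the same leak each time.

What you have to know is that AAV1-Cre can directly infect parabrachial neurons from an apparently contained cerebellar injection, probably travelling along the superior cerebellar peduncle. Until we exclude that, reuniens cells and amygdala fibres cannot count as cerebellar output.

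We have no membrane to tighten, so we'll cut that 210 nL total and aim dorsally. We'll follow the peduncle rostrally through the entire left parabrachial nucleus, external lateral part included, comparing nuclear GFP with the core at identical settings. Brains with substantial core-like labelling are excluded. Any parabrachial target lacking established cerebellar input stays marked as unresolved until retrograde tracing supports it.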